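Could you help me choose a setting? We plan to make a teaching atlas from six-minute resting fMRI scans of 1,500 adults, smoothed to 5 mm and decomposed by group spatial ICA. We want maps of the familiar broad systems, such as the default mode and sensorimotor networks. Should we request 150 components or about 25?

Either choice dictates how many signals the model may find, and too small an allowance forces unlike signals together, distorting whatever is calculated from them. That probably explains why stochastic PROFUMO, in large cohorts, gives sparser connectivity and much closer agreement between people with 100–150 surviving modes than with 25.

The case for going higher rests on wanting connections between time courses, and on a method that preserves broad networks while adding their subcomponents. You want broad maps from spatial ICA, which splits networks as dimensionality rises. At 150 you would be reassembling fragments, whereas low-dimensional ICA is the established way to recover these systems.

Request about 25, identify the networks by their anatomy as usual, and use those maps for the atlas.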